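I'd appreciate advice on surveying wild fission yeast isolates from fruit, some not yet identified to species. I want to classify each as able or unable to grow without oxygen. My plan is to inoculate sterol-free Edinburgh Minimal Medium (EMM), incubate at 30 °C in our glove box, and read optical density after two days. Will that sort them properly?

It could misclassify them in either direction. Prototrophic wild-type *Schizosaccharomyces japonicus* grows anaerobically without sterols, yet its performance in EMM ranges from vigorous to absent depending on the laboratory, with no established explanation. That is known for this one species, so find out how your isolates behave.

Test each in both EMM and yeast extract with supplements (YES), with wild-type *S. japonicus* as a reference. Grow them overnight in air, preculture in the matching deoxygenated medium inside the box, and inoculate replicates when exponential growth ends. Include aerobic EMM cultures, and passage viable *S. pombe* in both media in the box. It needs oxygen but divides a few times after transfer, which is why your single reading could give false positives. Should it keep multiplying, check for oxygen and rerun.

If the reference fails in YES or aerobic EMM, review the strain, media and box. If it fails only in anaerobic EMM, base the survey on YES. Score isolates as positive when growth continues after passage in either medium, and record the rest as not growing in the media tested.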